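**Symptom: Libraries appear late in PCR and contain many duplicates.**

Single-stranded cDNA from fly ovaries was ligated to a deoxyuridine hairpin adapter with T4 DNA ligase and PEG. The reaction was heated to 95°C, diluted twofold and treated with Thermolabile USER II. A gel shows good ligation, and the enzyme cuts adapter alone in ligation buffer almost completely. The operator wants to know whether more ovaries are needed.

Blaming low input would overlook cDNA that is ligated but still closed. In the heated mixture, expect only about a tenth of the product to be cleaved, however well free adapter digests. Additional cycles are unlikely to restore diversity.

Repeat with a silica column cleanup before digestion, which costs roughly a tenth of the material and allows most hairpins to open. Combine the 16 µL water eluate with 2 µL 10× CutSmart and 2 µL USER II (1 U/µL) for 15 minutes at 37°C, then repurify. Use adapters with deoxyuridine in the stem, since loops cleave less well.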